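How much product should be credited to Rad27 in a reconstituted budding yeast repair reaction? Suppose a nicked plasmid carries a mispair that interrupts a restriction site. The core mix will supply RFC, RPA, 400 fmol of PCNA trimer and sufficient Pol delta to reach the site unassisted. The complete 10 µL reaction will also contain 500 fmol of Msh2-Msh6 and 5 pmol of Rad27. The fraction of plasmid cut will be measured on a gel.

Most people would first subtract the core yield, C, from the complete yield, F. To see what this measures, let M be the yield with Msh2-Msh6 but no Rad27. The gain from adding Rad27 is F − M, and

F − C = (F − M) − (C − M).

The usual estimate is thus correct only when C equals M. But C comes from Pol delta displacing the nicked strand, and a slight excess of Msh2-Msh6 over PCNA drives that product almost to zero. With M so small, the estimate falls short by nearly all of C, even though Rad27 brings product back.

To test for this error, measure C, M and a third nuclease-free yield, P, with Msh2-Msh6 and about 3 pmol of PCNA. Substantial C, negligible M and recovered P confirm suppression.

Equal yields can also conceal different products, since a displacement flap slows one fragment. Do the arithmetic separately for total cut DNA and mature product.

If the three yields follow that pattern, take F − M as the first estimate of Rad27's contribution.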